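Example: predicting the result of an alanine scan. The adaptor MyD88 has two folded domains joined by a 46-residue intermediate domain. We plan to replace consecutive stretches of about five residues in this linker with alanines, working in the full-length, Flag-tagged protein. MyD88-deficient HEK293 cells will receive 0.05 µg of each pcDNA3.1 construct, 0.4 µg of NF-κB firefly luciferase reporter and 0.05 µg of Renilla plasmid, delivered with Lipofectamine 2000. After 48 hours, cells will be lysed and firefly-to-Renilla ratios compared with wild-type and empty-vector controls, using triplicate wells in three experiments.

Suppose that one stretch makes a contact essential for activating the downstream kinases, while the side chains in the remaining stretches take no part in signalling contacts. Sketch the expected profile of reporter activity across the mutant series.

Think of what the cells experience after transfection. MyD88 accumulates over the first several hours, and once abundant it self-associates, recruits IRAK kinases and activates NF-κB without receptor stimulation. You therefore need no ligand, and there is no endogenous MyD88 to cover for a defective mutant.

I would consider whether the cells are still reporting that activity at 48 hours. NF-κB induces its own inhibitors, including IκBα and A20, and firefly luciferase turns over within hours, so a brief early pulse would be lost. Here, however, the plasmid keeps supplying MyD88, so signalling and luciferase synthesis continue until lysis. Feedback may lower the plateau, but it is unlikely to erase the large difference from empty vector.

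Sustained overexpression could also compensate for weakened binding and make a partial defect look normal. That matters for contacts that merely assist signalling, but you have specified an essential one, and more protein is unlikely to replace it. Conversely, five alanines could disturb folding or abundance without removing a contact. In a linker this is usually a modest effect, most plausible beside a folded domain, and a Flag blot will show whether an inactive mutant is simply missing.

I would expect a high, roughly flat profile with one deep trough. Wild type will give a strong firefly-to-Renilla ratio, and about eight of the nine or so mutants will lie near it, with some scatter. The mutant covering the essential stretch will fall to or near the empty-vector level. If the contact straddles the boundary between two blocks, both neighbouring mutants may drop.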